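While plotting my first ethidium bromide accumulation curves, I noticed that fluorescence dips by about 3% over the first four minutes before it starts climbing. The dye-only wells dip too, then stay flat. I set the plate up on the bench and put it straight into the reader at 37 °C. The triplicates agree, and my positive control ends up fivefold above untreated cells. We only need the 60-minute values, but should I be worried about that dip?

No, that dip is almost certainly the plate warming from room temperature to 37 °C. Ethidium fluoresces a little less as it warms, and your dye-only wells show that the effect doesn't depend on the cells. It is over long before 60 minutes, and with agreeing triplicates and a fivefold positive control, your data are fine to use.

Subtract the 60-minute dye-only reading from your 60-minute values and compare them as planned. Avoid normalising to the first reading, since that was taken while the plate was still cool. If you ever need initial uptake rates, prewarm the plate and solutions for about ten minutes and add the dye last.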